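Read quickly, the enzyme case says that the tail is essential. Purified alone and mixed with its partner, a tailless enzyme can be inactive while the whole one works. Yet it is active if both proteins are made together, probably because the partner prevents clumping.

Sugar trimming misleads too. In one variant of alpha-1-antitrypsin, a fucose sugar favours complex formation with elastase. Clip the sugar chain's tips to simplify the mass spectrum and that advantage goes, though the fucose stays. It probably works by positioning those tips.

In both, a convenient preparation withholds some support, and a real ability goes unseen. Now for my own job.

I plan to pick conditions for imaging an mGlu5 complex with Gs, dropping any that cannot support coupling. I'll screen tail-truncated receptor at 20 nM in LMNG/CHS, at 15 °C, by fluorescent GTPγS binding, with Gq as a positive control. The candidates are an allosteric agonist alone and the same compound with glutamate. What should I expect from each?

My preparation also lacks something the protein normally has, and any activity leaning on it will read low. Here the bilayer is missing, as the partner and sugar tips were. Gq resembles the whole enzyme, a control that works and gives no warning.

Analogy can't tell me which response suffers. That is a particular fact about mGlu5: in this detergent, the allosteric agonist activates both G proteins, while adding glutamate raises Gq activation and abolishes Gs activation. In lipid bicelles the pair does activate Gs. Micelles may shift the balance of active states, but that is unproven. I would be discarding a workable ligand pair.

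So a blank in detergent won't justify saying that glutamate excludes Gs. Unlike the enzyme, my protein needn't be remade. I'll put part of the preparation into 12% DMPC:CHAPSO bicelles at 2.8:1, and test both G proteins with no ligand, each ligand and both. I'll judge each response against its own environment's baseline before dropping anything.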